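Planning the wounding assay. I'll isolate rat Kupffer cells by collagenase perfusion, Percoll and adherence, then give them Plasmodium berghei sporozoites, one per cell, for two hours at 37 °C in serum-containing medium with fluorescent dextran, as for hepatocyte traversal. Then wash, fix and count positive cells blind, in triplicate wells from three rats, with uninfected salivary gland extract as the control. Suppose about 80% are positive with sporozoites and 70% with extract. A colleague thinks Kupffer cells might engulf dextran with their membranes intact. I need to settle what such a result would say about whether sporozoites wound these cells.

This result would not establish whether sporozoites wound Kupffer cells, and my colleague is right about why. Dextran reports traversal in hepatocytes because intact cells take up comparatively little. Kupffer cells are macrophages, and over two hours at 37 °C they take it in avidly by pinocytosis and receptor-mediated endocytosis. The 70% labelling with extract shows that this background dominates the count.

The extra ten percentage points could reflect wounding, but could equally reflect sporozoites stimulating uptake or dextran entering alongside engulfed parasites. Wounding could also be much commoner than 10%, since wounding an already positive cell adds nothing to the score. Blinding and replication cannot separate these possibilities.

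I'll change the readout to live confocal imaging, scoring diffuse cytosolic dextran separately from punctate vesicles and using a viability dye afterwards to exclude dead cells. Scratch-wounded cells will provide a positive control, while extract and heat-killed sporozoites will show uptake without traversal. An excess of viable cells with cytosolic label, seen only with live sporozoites, would support wounding.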